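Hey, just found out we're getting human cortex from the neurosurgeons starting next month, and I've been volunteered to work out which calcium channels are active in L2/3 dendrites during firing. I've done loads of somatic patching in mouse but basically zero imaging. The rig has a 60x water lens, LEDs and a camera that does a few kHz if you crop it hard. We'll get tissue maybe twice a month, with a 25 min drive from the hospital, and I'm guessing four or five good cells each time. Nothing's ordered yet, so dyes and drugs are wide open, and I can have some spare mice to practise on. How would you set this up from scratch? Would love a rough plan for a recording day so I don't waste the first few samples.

I'd fill cells through the patch pipette, image backpropagating spikes in the proximal apical dendrite, and test one blocker per cell. Rehearse on mice, including the drive, until signals hold for 40 minutes.

1. Confirm ethics and biosafety approval beforehand. Transport tissue in ice-cold, carbogenated NMDG or sucrose solution.
2. Cut 350 µm slices perpendicular to the pia, recover at 34 °C (about 12 minutes if using NMDG), then rest them for an hour in room temperature ACSF.
3. Patch at 32 to 34 °C with EGTA-free potassium gluconate, 200 µM Fluo-5F and 25 µM Alexa 594. Load for 25 to 30 minutes.
4. Image 50 to 150 µm out at 500 Hz, with the bright soma out of view. Evoke one spike and a three-spike burst, averaging ten trials and illuminating only during sweeps.
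5. Apply drug for 15 minutes, then compare background-subtracted ΔF/F. Change slices afterwards, and make one cell daily a vehicle control.

Order nimodipine (10 µM, L-type), TTA-P2 (1 µM, T-type), conotoxin GVIA (1 µM, N-type), agatoxin IVA (200 nM, P/Q) and SNX-482 (300 nM, R-type, but it also blocks Kv4). Recirculate peptides with 0.1 mg/mL BSA.

Blockers can also shrink the dendritic spike, exaggerating a channel's role, or widen it through lost BK activation, hiding one. This is uncertain in human cells, so if calcium rises or barely changes, retest with 1 µM iberiotoxin already present. Report drug-sensitive fractions, and rank channels only after checking the local spike by dendritic patching or voltage imaging (about 20 kHz, beyond your camera).

With roughly nine cells a month, start with two drugs spread across donors. If signals are too dim, switch to 100 µM OGB-1 and single spikes.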